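A neutral insert in a splicing reporter is meant to show how RNA is processed when nothing interferes. Some such inserts harbour short regulatory motifs that discourage use of a splice site. Measured against them, a sequence with the same real activity scores zero.

A drug-free infusion serves a similar purpose in narcoleptic mice. However, implanting a brainstem cannula and infusing through it can remove most of their episodes of immobility, possibly because of stress, so that further suppression is barely measurable. The mechanisms differ, but in each case the baseline imitates the hoped-for result.

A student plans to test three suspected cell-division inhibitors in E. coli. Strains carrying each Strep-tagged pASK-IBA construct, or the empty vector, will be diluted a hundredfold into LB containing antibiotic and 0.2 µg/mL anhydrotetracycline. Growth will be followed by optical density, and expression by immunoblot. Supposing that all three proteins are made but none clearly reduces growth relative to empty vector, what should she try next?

Every comparison here runs through a single treated control. A negative result could therefore mean either that the candidates do nothing or that the control does much the same. The induced empty vector is her neutral insert or blank infusion, and growth is the quantity that it may already have lowered. She risks abandoning real inhibitors.

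For splicing, the remedy is a panel of other controls. Here it is a change of schedule, because anhydrotetracycline given at inoculation can inhibit empty-vector cells. The cause is unknown, and plasmid-free cells escape it.

She should grow three independent cultures per strain to OD600 0.5 before splitting them between 0.2 µg/mL inducer and solvent. She can then compare doublings lost over two hours, checking microscopically for filaments, which distort optical density. The empty vector should lose none. If it still does, she should induce later or with less, and repeat the immunoblot.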